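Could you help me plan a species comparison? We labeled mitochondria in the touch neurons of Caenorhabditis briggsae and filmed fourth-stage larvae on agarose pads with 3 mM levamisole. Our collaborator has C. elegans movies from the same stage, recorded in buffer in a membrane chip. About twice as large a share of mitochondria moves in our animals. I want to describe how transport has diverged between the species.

Movies like these require a still animal, so each records both the species and the way it was restrained. In C. elegans touch neurons, 3 mM levamisole roughly doubles the share of mitochondria moving, even inside a chip, while slowing anterograde travel. That could account for your whole gap. Whether C. briggsae responds similarly needs checking.

1. Borrow the chip and image stage-matched C. briggsae with chip only, levamisole only, and both. Keep chip pressure constant, and start with about 15 animals each.
2. Use one axonal region, movie length, and movement threshold. Confirm that faint mitochondria are equally visible throughout.
3. Divide moving by total mitochondria for each animal, then run an analysis of variance with corrected pairwise tests. Examine speed separately by direction, since it may shift the opposite way.
4. See where the combined group falls. Resemblance to levamisole only implicates the drug, whereas resemblance to chip only points to the mounting.

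Then compare the species using drug-free recordings made identically. Only a difference that persists there supports divergence.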